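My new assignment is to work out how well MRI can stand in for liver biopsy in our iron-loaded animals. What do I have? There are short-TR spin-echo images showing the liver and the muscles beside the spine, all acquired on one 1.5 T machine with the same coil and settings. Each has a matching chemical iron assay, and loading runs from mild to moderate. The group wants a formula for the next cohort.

Do I need muscle as a denominator? Probably not, because steady settings leave it little to cancel, while its own variation enters every value. That matters most with short TR and iron below about 34 mg/g. Even at TR 1200 ms, where it helps, the improvement is marginal.

What I need is the average liver signal, S, and the fit ln(iron) = a + b × S. My formula is then exp(a + b × S), valid while settings hold. This isn't firmly established, so I'll compare its errors with the ratio's on animals excluded from fitting.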